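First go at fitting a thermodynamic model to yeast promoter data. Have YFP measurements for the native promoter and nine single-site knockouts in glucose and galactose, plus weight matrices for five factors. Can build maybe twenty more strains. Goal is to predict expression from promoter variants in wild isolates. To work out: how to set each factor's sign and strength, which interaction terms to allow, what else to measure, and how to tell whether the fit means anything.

I'll start with a minimal model and spend most of the new strains testing it, since twenty measurements can support only about six to eight parameters.

1. Provisional signs come from the knockouts and known biology, after checking that each mutation hasn't created or hit another site. A silent knockout could mean redundancy, or a repressor held in check by an apparent activator. Single knockouts can't separate that blocking from true activation.
2. I'll fix relative site affinities from the matrices and fit one regulatory strength per factor, plus a basal term, on log YFP with autofluorescence subtracted. Effective concentrations get shared priors, varying by sugar only where biology demands it. Occupancy and strength will trade off, so I need regularisation.
3. Overlapping sites exclude each other. Cooperativity or blocking of a repressor goes in only where a double knockout departs from the model's prediction.
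4. Eight strains go to double knockouts, six to graded affinity changes in the strongest sites, and six to natural variants held back for testing. A few doubles should pair a knockout that kills expression with a near-silent one, preferably for a known repressor, since restored expression would point to blocking. All share one locus and background. I'll measure three independent transformants by flow cytometry in mid-log phase, adding intermediate sugar mixtures for more information without more strains.
5. The fit should beat a log-linear model when I leave out whole strains, with errors approaching replicate noise. Fitting simulated data first will show which parameters are recoverable.

If the natural variants fail, I'll look at TATA, start-site and nucleosome-disfavouring sequence changes before adding interactions. Predictions in the isolates themselves will also miss trans effects.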